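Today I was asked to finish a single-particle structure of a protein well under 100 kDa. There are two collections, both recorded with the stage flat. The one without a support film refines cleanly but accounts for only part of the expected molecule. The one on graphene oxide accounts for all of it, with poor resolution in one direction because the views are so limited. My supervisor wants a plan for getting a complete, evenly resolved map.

My instinct is to write off the first collection and tilt the second grid. Yet that spends signal on views I may already own. Crisp averages of incomplete molecules can swamp a smaller, complete population that sits differently in the ice.

I'll therefore start from the unfiltered unsupported stack and strip out the heavily occupied partial classes. Then I'll divide the leftovers into more 2D classes, repeating while fresh complete views keep appearing. Graphene oxide averages will show me which extra density to demand, and I'll accept rare classes that have it along with secondary structure. Sorting in 3D may let partial molecules through, so the choice stays in 2D.

If the angles are complementary, I'll refine both intact sets together without duplicates, watching that the fragile region remains clear. If useful particles are merely too few, I'll record more untilted images.

I can't promise success, because the supporting evidence is narrow and I haven't measured our intact fraction. My fallback is a small 30–35° collection, expanded only if it improves the map, as tilting helps some small proteins much more than others.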